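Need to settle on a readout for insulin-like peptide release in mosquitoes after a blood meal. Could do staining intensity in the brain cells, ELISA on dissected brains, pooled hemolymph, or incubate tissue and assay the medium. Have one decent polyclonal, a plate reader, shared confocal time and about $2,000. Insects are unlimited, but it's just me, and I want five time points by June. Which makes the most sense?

I'd use staining intensity in the brain's medial neurosecretory cells. It needs only one antibody and a few animals, and fixed samples can wait for confocal time. It measures stored peptide, so a drop suggests release without proving it.

Aim for 10 to 12 brains at each of 0, 3, 12, 24 and 48 hours, with age-matched sugar-fed controls, across three cohorts. Fix in 4% paraformaldehyde for about an hour, titrate the antibody around 1:500, and include a peptide-blocked control. Stain each cohort together, image at identical, nonsaturating settings, and score background-subtracted intensity blind. Use only fully engorged females, and pilot unfed versus 12 and 24 hours first.

Spend some of the money on qPCR of heads, since falling staining with steady or rising transcript makes a better case for release. Include the axons in your images, because they can empty while cell bodies look unchanged.

Pooled hemolymph is the best evidence of circulating peptide, but tiny volumes and a one-antibody competitive ELISA make it risky for June. If a pilot pool of 50 to 100 females dilutes parallel to a peptide standard, add it at your most informative time point. Brain ELISA is the fallback if confocal access dries up, though it also measures stores. Save incubations for testing what triggers secretion.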